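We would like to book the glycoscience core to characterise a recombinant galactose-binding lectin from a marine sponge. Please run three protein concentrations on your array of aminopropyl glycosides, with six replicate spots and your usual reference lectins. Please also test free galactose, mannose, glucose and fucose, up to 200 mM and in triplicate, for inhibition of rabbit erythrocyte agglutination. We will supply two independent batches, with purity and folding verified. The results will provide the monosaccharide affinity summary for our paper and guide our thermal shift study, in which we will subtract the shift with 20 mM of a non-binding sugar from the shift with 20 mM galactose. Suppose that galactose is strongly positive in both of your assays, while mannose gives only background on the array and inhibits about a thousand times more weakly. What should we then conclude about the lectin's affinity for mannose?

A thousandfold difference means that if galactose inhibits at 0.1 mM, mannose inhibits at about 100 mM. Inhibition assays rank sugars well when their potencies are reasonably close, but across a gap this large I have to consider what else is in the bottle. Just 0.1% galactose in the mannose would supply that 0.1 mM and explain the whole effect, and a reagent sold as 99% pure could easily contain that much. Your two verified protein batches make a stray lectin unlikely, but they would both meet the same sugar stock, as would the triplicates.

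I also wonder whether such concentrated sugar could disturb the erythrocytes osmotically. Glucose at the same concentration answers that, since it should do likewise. Whatever causes the residual inhibition, I need to ask what kinds of binding these assays can see before turning the ratio into an affinity. Agglutination reports on sites that grip cell surface glycans, and the array reports on sites that accept a glycoside. In both, the bound sugar is attached through its anomeric carbon. If the lectin had another pocket in which that end of the sugar pointed inward, only free sugar would fit, and mannose could sit there while the cells agglutinated normally. Agreement between the assays says nothing about that possibility.

Your thermal shift study does use free sugar, so binding in such a pocket could raise the melting temperature, and you would subtract it as background.

I would conclude that affinity for free mannose is still unknown, anywhere from negligible to comparable with galactose. Describe the results as no binding to the immobilised mannoside and weak inhibition of agglutination. Then titrate free mannose directly by calorimetry, with galactose as the positive control, and use it for the subtraction only if binding is negligible at 20 mM.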